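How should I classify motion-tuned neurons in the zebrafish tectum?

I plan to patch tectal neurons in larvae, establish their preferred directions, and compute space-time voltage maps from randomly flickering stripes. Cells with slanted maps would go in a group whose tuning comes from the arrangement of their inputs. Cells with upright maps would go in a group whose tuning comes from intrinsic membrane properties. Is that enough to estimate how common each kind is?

A cell's voltage map can look ordinary even when differences among its inputs create its direction preference. In simulated retinal ganglion cells, a gradient in excitatory center kinetics produces a slant, but differences in input size, surround or inhibition leave no distinctive mark. Center size alone gives nearly as much tuning as kinetics. That is a reason to check your tectal cells before calling them intrinsic.

Image glutamate release onto the dendrites, with regions small enough to isolate terminals. Start in a few cells, presenting stripes and flashes while recording inputs on the sides where preferred motion enters and leaves. See whether you can resolve differences in width, surround and time course against repeat variability.

If you can, map more terminals, reading timing at each field's center and spatial shape at its response peak. Regress each property on position along the preferred axis, accounting for cell and larva. Matching fields would still leave inhibition, synaptic weights and already tuned terminals to examine.

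Label the upright group "mechanism unassigned" and classify it from the input recordings.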